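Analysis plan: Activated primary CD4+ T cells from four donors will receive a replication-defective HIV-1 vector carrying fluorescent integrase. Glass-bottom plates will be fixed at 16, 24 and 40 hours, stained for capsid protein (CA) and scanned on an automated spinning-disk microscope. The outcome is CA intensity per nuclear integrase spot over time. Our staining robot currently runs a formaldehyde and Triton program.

Routine fixation and detergent would leave CPSF6 covering nuclear capsids, so blocked antibody binding would be scored as uncoating. Either PF74 or methanol relieves this in HeLa-derived cells, but these T cells need both.

Live cells will therefore receive 15 µM PF74 or DMSO for the final 2 hours at 37°C and attach with the treatment present. We will fix in 4% formaldehyde for 15 minutes, wash, extract in ice-cold methanol for 10 minutes, wash, block and stain.

A pilot of neither, each and both treatments will check marker survival, CPSF6 removal, nuclear CA gain and unchanged extranuclear CA. We will adopt the shortest effective pulse. Because laboratories disagree about whether PF74 eliminates nuclear spots, counts will be compared with DMSO wells.

Spots will be segmented in three dimensions on integrase, and their mean CA divided by the average for glass-bound virions in identically stained DMSO wells. PF74 can open capsids and displace complexes from speckles, so any analysis of position, integrity or DNA exposure will use drug-free wells.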